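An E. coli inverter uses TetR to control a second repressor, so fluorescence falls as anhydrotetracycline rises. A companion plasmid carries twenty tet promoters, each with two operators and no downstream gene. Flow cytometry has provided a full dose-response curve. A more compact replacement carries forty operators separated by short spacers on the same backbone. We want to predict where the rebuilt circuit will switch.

Fluorescence reflects free TetR, R. With total active repressor T and N added sites of apparent dissociation constant D, all expressed as concentrations, conservation gives

T = R + NR/(D + R).

N follows from repeats × operators per repeat × plasmid copies, so it is unchanged. Predicting an unchanged curve, however, also requires equal D. Bare, spaced operators capture TetR better than operators within promoters, which this model represents as a smaller D. Promoters can initiate transcription without a gene, possibly disturbing binding, although that explanation is unproven and spacing may contribute.

Switching occurs at a particular R. A smaller D increases the bound term, so less inducer is needed to bring R down to that threshold. The replacement should therefore switch at a lower concentration.

No general conversion factor is established, so measure the shift. Titrate both plasmids and the empty backbone, adding lower doses. Fit f(I) = αk + kKⁿ/(Kⁿ + Iⁿ), with dose I, floor αk, amplitude k, midpoint K and steepness n, omitting K for nearly flat curves. To retain the old switching point, test shorter bare arrays until K matches.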